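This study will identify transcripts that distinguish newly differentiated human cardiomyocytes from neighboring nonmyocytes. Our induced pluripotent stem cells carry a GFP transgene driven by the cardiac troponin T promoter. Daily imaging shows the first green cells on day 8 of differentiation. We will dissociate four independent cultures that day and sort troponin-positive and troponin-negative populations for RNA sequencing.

GFP-negative cells will not be assumed to lack troponin, because a newly activated reporter can miss most protein-positive cells while its green cells are genuine. Whether this line lags is unknown, so we will co-stain GFP and troponin T on day 8.

We will sort on GFP only if over 90% of troponin-positive cells are green, over 90% of green cells contain troponin, and under 10% of dark cells contain it. Otherwise, we will sort fixed cells by troponin antibody after piloting RNA recovery, or use a later day that meets these targets.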